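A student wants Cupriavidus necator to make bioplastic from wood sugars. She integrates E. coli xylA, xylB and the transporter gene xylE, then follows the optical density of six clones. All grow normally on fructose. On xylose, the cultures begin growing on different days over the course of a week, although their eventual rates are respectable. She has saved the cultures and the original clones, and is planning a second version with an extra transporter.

She should look for a harmful or overactive component before adding transport.

**Why might more uptake be the wrong remedy?**

Late, uneven growth suggests selection of mutants, so the eventual rates may not describe her construct. Imported genes can hurt even in single copy. In P. taiwanensis carrying a XylE-containing xylose module, araE under its native promoter impairs arabinose growth, whereas araCBAD alone works well. Growth on another sugar can conceal such defects.

**How can she find the responsible gene?**

She should isolate colonies from independent late cultures, retest them on xylose, and sequence prompt growers, beginning with the cassette. Recurring stops or frameshifts argue for removing a gene. If she finds missense changes, perhaps in xylB, she should delete that gene. Loss of growth would mean its function is still required and may need adjusting.

**What would confirm the explanation?**

Rebuilding the change in an unevolved clone should reproduce both the isolates' lag and their slope of ln(OD) against time. Findings elsewhere are mixed, and her host may really need added transport, so this check is essential.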